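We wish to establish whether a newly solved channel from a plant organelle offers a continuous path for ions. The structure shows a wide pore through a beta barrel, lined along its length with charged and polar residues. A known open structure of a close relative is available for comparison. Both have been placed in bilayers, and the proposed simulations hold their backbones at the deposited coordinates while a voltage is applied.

Backbone restraints can give a false open verdict when a hydrophobic cavity would otherwise dry as its surrounding helices move inward. This pore is a hydrogen-bonded barrel with a polar, charged lining, so it has no such drying transition for restraints to suppress. The restrained calculation will go ahead as proposed.

Both systems will be minimized and equilibrated for 50 ns in 1 M KCl, with backbone restraints of 1000 kJ/mol/nm² retained through production. We will run five replicas of each at 150 mV, setting the field to E = V/Lz, where Lz is the box height. Runs will continue until the mean current is stable across successive time blocks.

Current will be the net charge transferred divided by elapsed time, with potassium and chloride contributions both included. Conductance will be I/V, and its uncertainty will come from the spread among replicas.

Sustained ion passage will be taken to show that the deposited conformation conducts, with the open relative providing a scale for comparison. The conclusion will apply to that conformation.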